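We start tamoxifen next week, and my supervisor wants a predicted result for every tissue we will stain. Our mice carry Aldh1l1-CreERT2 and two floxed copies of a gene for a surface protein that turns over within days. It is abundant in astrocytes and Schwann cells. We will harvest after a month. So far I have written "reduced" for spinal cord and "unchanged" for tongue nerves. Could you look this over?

Change the tongue prediction to "probably reduced." S100-positive Schwann cells there can express Aldh1l1, and this line's activity can extend into tongue nerves. A month should let your protein clear from cells that lose both copies.

Include tamoxifen-treated Cre-negative littermates as your baseline. Check Aldh1l1 and S100 overlap in your tongues, then measure background-corrected target staining inside S100-defined nerves, treating each mouse as one observation. Leave the size of the decrease open, because support is limited to one target protein and healthy tongue may differ from the tumor-bearing tissue where the overlap is known.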